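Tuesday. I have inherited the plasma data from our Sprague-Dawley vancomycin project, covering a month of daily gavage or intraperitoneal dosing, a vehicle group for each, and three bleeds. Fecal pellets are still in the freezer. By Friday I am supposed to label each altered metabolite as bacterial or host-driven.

My instinct is to label anything shared by both routes as host-driven. But that assumes injection spares the gut, and mostly renal clearance leaves room for some intestinal exposure. I should expect injected vancomycin to lower secondary bile acids and hippuric acid too, even without taurine-conjugated primary bile acids rising.

I'll contrast each arm with its vehicle first. If the profiles cluster together and several secondary bile acids keep falling, I won't use injection as the host baseline. Biliary delivery is only a hypothesis, so I'll send those pellets for vancomycin measurement.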